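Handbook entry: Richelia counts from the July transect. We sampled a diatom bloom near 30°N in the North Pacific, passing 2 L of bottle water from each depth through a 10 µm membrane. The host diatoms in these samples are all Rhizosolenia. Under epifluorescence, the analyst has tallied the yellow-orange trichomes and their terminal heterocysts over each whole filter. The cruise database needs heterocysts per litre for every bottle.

Rejecting these tallies because of their location would waste valid data. Filters can miss Richelia here in Hemiaulus hauckii, where it may fluoresce only red and must be scored in live, crushed cells on glass. Our hosts are Rhizosolenia, so proceed normally.

1. Accept the filter tallies, because Richelia in Rhizosolenia shows orange on membranes.
2. Divide each heterocyst total by 2 L, because the whole filter was read.
3. Enter the host's name with the result, because the reliability of filter counts depends on the host.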